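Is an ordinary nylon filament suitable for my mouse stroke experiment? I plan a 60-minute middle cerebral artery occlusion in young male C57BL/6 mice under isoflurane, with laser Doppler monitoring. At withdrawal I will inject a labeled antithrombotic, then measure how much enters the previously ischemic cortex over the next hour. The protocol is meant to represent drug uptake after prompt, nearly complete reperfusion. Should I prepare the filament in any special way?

Ordinary heat-blunted nylon is the right choice.

The time to change it is when you want to show that a treatment improves reflow. After an hour's occlusion with bare nylon, cortical flow comes back to something like 85% of baseline without treatment, so a drug has little opportunity to outperform vehicle. Coating the filament with collagen makes room by reducing recovery to about a third.

Your protocol calls for prompt, nearly complete reperfusion, and your outcome is uptake. Strong spontaneous recovery supplies exactly the condition you want to study. Whatever the mechanism by which collagen impairs reflow, it would take that condition away, and it would roughly double the infarct too.

Run the experiment this way:

1. Heat-blunt a 6-0 nylon filament and check that its tip is smooth. Keep tip size consistent between animals.

2. Secure the Doppler probe over the artery's territory and record a stable baseline, holding body temperature and anesthesia steady.

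3. Advance the filament and verify that flow drops below 20% of baseline.

4. Withdraw it at 60 minutes, release the common carotid tie, and inject your labeled compound at the same moment in every mouse.

5. Record for the following hour to document reperfusion. If a trace stays low, look for a remaining tie, vessel perforation or probe movement, and apply exclusion rules that you set beforehand.

6. Collect tissue at the planned time and compare the affected cortex with the opposite side, accounting for label still inside blood vessels.

Report the flow traces alongside the uptake values, and go ahead with the filaments you already have.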